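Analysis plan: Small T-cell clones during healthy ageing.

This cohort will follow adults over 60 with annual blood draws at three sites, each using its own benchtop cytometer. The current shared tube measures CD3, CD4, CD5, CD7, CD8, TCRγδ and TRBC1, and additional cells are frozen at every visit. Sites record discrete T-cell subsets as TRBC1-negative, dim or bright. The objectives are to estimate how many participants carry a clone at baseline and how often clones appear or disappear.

Code every TRBC1-dim subset as indeterminate until a frozen aliquot has been tested with TRBC1 and TRBC2 in one tube. Single-isoform staining frequently generates dim artefacts in people without malignancy. Counting these would inflate prevalence and could make staining variation look like clonal turnover. Recurrence at later visits will not count as confirmation, because artefacts can recur.

Central reviewers will exclude γδ cells and set gates with the TRBC channels hidden. An evaluable gate will require at least 200 events and two clearly separated isoform populations among background T-cells. Restriction will be defined as a TRBC2-to-TRBC1 event ratio under 0.18 or over 5.7. These limits rest on narrow evidence, so each site will verify them with its own controls. Weak or missing surface CD3 or TRBC will trigger cytoplasmic staining.

A dim subset will enter the clone count only after this procedure or an independent clonality assay confirms it. Unresolved participants will be tabulated separately. Estimates will be calculated with them counted first as noncarriers and then as carriers, since dimness does not rule out a clone.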